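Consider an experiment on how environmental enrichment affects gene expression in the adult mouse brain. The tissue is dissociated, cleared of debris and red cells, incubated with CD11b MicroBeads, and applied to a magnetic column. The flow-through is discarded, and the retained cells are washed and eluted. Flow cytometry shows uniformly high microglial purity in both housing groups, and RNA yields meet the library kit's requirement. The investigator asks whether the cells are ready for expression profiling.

They are ready. Endothelial and oligodendrocyte carryover is a particular concern when neurons are collected as a flow-through, where any cell missed by the antibody cocktail ends up. Its extent varies among laboratories, so such fractions need marker checks before deciding on CD31 or O4 depletion.

Here the sample is the retained fraction. Cells that escaped labeling left with the discarded liquid, and routine cytometry has confirmed the identity of those kept. Additional depletion is unnecessary, and the investigator should prepare microglial libraries in the ordinary way.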